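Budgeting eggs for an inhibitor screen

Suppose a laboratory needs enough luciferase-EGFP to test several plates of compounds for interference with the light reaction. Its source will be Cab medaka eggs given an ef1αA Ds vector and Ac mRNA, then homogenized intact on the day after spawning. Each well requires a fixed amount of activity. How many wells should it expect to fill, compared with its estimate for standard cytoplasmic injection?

Inject the yolk before fixing the egg budget. This gives about 3.5 times the activity per unit of protein, while survival falls only from roughly 80% to 70%. With similar protein recovery and fluorescent fractions, expect about three times as many wells. A budget based on cytoplasmic injection forfeits that capacity.

At the one-cell stage, deliver 2–4 nL containing 10 ng/µL vector and 100 ng/µL Ac mRNA. Pilot both sites on split clutches with uninjected blanks. Divide the screen's total activity requirement by the better background-corrected yield per injected egg, and inject at least that many.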